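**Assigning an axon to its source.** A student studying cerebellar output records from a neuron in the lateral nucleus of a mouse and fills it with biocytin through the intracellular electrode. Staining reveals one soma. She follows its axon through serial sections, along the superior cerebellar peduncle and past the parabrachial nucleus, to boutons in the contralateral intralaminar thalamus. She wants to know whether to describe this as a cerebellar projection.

She can. The source of such labeling becomes doubtful when AAV1-Cre is injected into the cerebellar nuclei, because virus may travel along the peduncle and infect parabrachial neurons, which then label their own targets. Here, the tracer went inside a single cell, and the axon was followed continuously from the only stained soma. No second population could have supplied the boutons. She should reconstruct the arbor in the usual way, assign its boutons to thalamic nuclei with an atlas, and report the projection for that neuron.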